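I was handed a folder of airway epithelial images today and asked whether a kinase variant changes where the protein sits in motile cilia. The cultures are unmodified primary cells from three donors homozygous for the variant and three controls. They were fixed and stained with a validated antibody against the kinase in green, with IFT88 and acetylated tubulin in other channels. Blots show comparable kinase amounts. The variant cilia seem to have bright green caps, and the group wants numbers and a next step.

What matters most is to measure each tip against its own shaft, because overall staining brightness could otherwise pass for redistribution.

Can I take that measurement at face value? A cap seen only in a mutant would worry me if it came from an overproduced GFP fusion. The tag might retain the protein where it became concentrated, and a matched wild-type fusion would not expose that. I would then remake both with an unrelated monomeric tag. But these donor cells are unmodified. The kinase is native, and the green dye was added after fixation. There is no fusion to replace, so I will analyze the images as usual.

1. I will hide the genotypes, check that acquisition settings match, and discard saturated images.
2. I will choose well-separated cilia in the tubulin channel, so that the caps do not guide my selection, and plot kinase intensity from base to tip.
3. I will define tip and shaft regions by the same rule throughout, with a nearby background region. From their mean intensities I will calculate (tip − background)/(shaft − background). A result near one means that the tip is not enriched.
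4. I will average within each donor, restore the labels, and compare the difference between groups with the spread among donors. Many cilia from one person still represent one person.
5. I will repeat the measurement for IFT88. If it also gathers at variant tips, the transport machinery may be affected. If it is unchanged, a change specific to the kinase becomes more plausible.

If the difference holds across donors, I will report that the variant is associated with tip accumulation of the endogenous kinase. Still images cannot tell me whether more protein arrives, stays longer or fails to be carried back, so I will propose testing those possibilities next.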